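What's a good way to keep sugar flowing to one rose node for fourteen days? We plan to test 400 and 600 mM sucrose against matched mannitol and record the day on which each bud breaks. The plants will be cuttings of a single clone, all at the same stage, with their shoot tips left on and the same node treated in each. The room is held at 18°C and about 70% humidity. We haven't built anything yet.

**Best answer:** Most people would fret about variation between buds, but using one clone, stage and node deals with that about as well as you can. What should drive your design is how much dissolved material has to get from a container into living tissue.

When a heavily loaded solution seeps through an absorbent material, it has many chances to lose water. Past a certain point, the remaining water can't hold everything, and some of the cargo is left along the route. The apparatus can look connected and well supplied while delivering only part of what you intended.

If you built the standard rig, a cotton wick threaded through the stem, the cotton would be where your sucrose got left. Buds might break late or never, and you'd underestimate what sugar can do. You couldn't even be sure that the 600 mM plants received more than the 400 mM ones.

The practical limits for rose are known from experience. Wicks cope with 200 mM, but at 300 mM and beyond, sugar can crystallize along them in spite of measures against drying. Evaporation is the presumed cause.

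There's no need to water down your treatments, because the rachis, the leaf's central stalk, can drink straight from a tube. Make up 137 and 205 g/L sucrose, and stake a full 1.5 mL tube next to the leaf at your node. Take off every leaflet but the bottom two, and dunk the cut rachis tip right away so that little air gets in. Do likewise for the mannitol, and keep all the tips under liquid. A week in, snip off 0.5 cm more and dunk them again at once.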